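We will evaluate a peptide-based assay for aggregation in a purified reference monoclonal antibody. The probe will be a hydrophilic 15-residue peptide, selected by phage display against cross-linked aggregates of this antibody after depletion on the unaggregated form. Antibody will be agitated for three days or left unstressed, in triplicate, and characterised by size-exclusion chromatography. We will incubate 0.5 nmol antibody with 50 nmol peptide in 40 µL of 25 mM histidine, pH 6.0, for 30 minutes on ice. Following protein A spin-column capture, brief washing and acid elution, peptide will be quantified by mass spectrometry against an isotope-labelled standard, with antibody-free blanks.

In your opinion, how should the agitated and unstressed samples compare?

The agitated samples should retain more peptide than the unstressed ones. Agitation unfolds antibody at the air–liquid interface and promotes aggregation, and the probe was selected to recognise features present in aggregates but scarce on the monomer. Protein A should capture both forms through accessible Fc regions, carrying bound peptide into the eluate.

The 100-fold excess of probe, about 1.25 mM peptide against 12.5 µM antibody, raises the possibility of non-specific sticking. For binding to unrelated proteins or their aggregates to explain the result, however, those proteins would have to be present in appreciable amounts, survive protein A capture and contribute more after agitation. This is a purified reference antibody in histidine buffer, so the antibody is essentially the only protein available to aggregate. Even a probe that recognised other aggregated proteins would be reporting antibody aggregates here. Peptide retained by the column is measured by the antibody-free blanks, while weak binding to monomer contributes to both groups and is measured in the unstressed samples. The probe's hydrophilicity and the depletion step should help keep that background low.

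The straightforward expectation therefore holds. Agitated antibody should give a higher blank-corrected peptide signal, accompanying increased high-molecular-weight material or loss of monomer by size-exclusion chromatography. Unstressed antibody should give a low signal, and the size of the difference will depend on how much aggregate forms and how well it retains the peptide during washing.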